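A T cell displaying little of its receptor can slip through a cell sorter as an innate lymphoid cell, because in mice both carry the Rorc lineage reporter. T cells are so numerous that this leakage can greatly inflate the count.

Likewise, rat fat stromal cells being reprogrammed into myelin-forming cells can display the marker O4 without completing the change, so scoring O4 exaggerates success. In both cases, the identifying badge is also worn by outsiders.

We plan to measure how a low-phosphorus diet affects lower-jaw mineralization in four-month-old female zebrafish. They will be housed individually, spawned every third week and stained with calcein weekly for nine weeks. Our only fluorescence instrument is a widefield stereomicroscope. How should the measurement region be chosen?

Selecting whatever glows would admit outsiders here too. Calcein is the badge, and the extra wearers are breeding tubercles, found on the jaws of both sexes. They would inflate uptake, and their turnover could pass for a dietary response.

The dye stains their dead keratinized caps, which can be shed within a day and stain again after 7–14 days. Whereas an additional marker sorts out the cells above, we must rely on position.

1. Map tubercles at each session in reflected light and fluorescence, adding a side view.
2. Combine each fish's maps and exclude the entire area, stained or not, out to where the glow fades.
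3. Measure a landmark-defined bone region and background outside that area, and confirm the label's location in endpoint cryosections.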